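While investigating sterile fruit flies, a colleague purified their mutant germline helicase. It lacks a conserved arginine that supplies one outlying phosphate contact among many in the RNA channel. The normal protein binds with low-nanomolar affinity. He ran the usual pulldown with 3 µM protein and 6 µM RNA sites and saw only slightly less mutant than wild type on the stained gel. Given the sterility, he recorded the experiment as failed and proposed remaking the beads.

This gel is what he should have predicted. Most of the channel's grip remains, and at concentrations hundreds of times the Kd or more, even tenfold weaker binding would leave nearly all the protein bound before washing. Sterility could reflect another defect, such as poor partner binding. Provided RNA-free beads retain little protein, he should keep the result, normalize to input and report that binding persists. Such mutants do not behave consistently across laboratories, so he should check the actual affinity with a gel-shift titration using trace RNA.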